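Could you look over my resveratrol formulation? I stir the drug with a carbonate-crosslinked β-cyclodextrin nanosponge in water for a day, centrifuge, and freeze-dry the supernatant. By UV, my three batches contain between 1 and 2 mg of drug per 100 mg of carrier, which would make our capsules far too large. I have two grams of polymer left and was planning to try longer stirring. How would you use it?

Change the solvent first. Water favours cavity binding but dissolves little resveratrol, and probably only dissolved drug enters the network. Keeping the supernatant also discards loaded particles that settle.

Check that a pinch of polymer stays insoluble and does not turn sticky in absolute ethanol. Then dissolve resveratrol completely in ethanol at 10 mg/mL, add carrier at 5 mg/mL, and stir for 48 hours in darkness. Filter, and dry the solid for three days at 25 °C. Loading can rise about tenfold, but the evidence is narrow, so assay a water batch alongside.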